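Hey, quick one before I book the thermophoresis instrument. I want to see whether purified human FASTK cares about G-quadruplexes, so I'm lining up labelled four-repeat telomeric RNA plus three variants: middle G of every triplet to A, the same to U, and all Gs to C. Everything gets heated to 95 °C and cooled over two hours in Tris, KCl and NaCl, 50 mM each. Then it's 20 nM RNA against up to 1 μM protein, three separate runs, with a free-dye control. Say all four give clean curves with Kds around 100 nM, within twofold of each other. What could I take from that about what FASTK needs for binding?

The detail that matters is that your substitutions hit the middle of every G triplet. Four UUAGGG repeats, slowly cooled in 50 mM potassium, should form a stable parallel quadruplex, and the comparison only tests that structure if the variants lose it. RNA quadruplexes can tolerate a lot, including having just two stacked quartets, so could yours still fold? That would normally take four runs of at least two adjacent Gs. UUAGAG and UUAGUG repeats have no adjacent Gs, and the C variant has no guanine with which to make a quartet at all. Residual quadruplex formation therefore cannot explain similar binding across the set.

So, with a flat free-dye control, I'd conclude that FASTK needs neither a G-quadruplex nor guanines to bind these RNAs, and that it has no substantial preference for the telomeric quadruplex under your conditions. The concentrations support that reading. Your 20 nM RNA is comfortably below a 100 nM Kd, so the curves aren't being forced together by stoichiometric titration, and 1 μM protein takes you to roughly 90% bound. I wouldn't rank the variants on differences of less than twofold from three runs.

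The result would fit fairly general RNA binding or recognition of the UUA segments that all four share, which this panel doesn't separate. For the question of whether the quadruplex is required, it's the right set, so go ahead and book the instrument.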